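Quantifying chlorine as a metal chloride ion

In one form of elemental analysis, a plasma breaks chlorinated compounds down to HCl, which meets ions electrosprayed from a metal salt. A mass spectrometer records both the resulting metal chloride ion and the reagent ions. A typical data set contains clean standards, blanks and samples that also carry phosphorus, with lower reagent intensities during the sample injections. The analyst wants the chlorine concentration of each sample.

These signals arise as plasma-generated acids compete for the metal by exchanging ligands. Binding affinity matters alongside acid strength, so aqueous formation constants help predict the outcome. Prefer a multiply charged metal that does not hydrolyze strongly and whose first chloride log K exceeds both 1 and its nitrate value, checking nitrite as well.

Lead is such a metal. Phosphoric acid converts its reagent ions into PbH₂PO₄⁺, which is thought to go on ionizing HCl. Reagent depletion consequently overstates chlorine suppression about threefold, and normalizing to reagent ions gives high results.

Instead, add increasing matrix to a fixed chlorine standard. Measure the relative chlorine response, S, and the surviving reagent fraction, f, while scanning for new metal ions. Divide blank-corrected sample results by S. For rough interpolation, fit α in the unvalidated approximation S ≈ f + α(1 − f) separately for each setup and matrix. Confirm the results with spiked samples, since this behavior is untested in complex matrices or above about 500 µmol/L phosphorus.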